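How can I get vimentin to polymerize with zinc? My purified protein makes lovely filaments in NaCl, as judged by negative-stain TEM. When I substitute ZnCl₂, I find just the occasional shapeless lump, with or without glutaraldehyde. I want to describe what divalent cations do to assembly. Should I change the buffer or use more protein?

It may be assembling already. Zinc can produce long, thick bundles that hardly show up on grids. They probably stick poorly or come off with blotting and washing, although this has not been tested. The remedy is to make them on a slide and observe them there, unwashed.

1. Bring vimentin to 10 µM in 5 mM PIPES, pH 7.0, containing 0.1 mM DTT.
2. Spot 5 µL onto glass and stir in 5 µL of double-strength ZnCl₂ with the tip. Use 1 mM for 500 µM final, and 5 mM for a 2.5 mM positive control.
3. Apply a coverslip and wait about 15 minutes at room temperature. Do not let it dry.
4. Scan large areas by differential interference contrast, then zoom in.
5. Do the same with no added salt, with zinc but no protein, and with 150 mM NaCl. Keep making grids of both salts, as NaCl filaments are too fine to resolve on the slide.

Then verify what you see.

6. Centrifuge a parallel reaction for 30 minutes at 100,000 × g and compare pellet and supernatant on a gel. A substantial pellet alongside bare grids points to a sampling problem.
7. Label vimentin for 15 minutes with a tenfold molar excess of FITC, desalt, and combine 1:4 with unlabelled protein. Assemble on glass and look for fluorescent fibres by confocal microscopy.
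8. To detect associated zinc, add 1 mM Zinquin acid to an unlabelled reaction before covering it. Excite near 360 nm and collect at 450–520 nm.
9. Treat a 500 µM zinc reaction with 1 mM TPEN for 30 minutes. Disorganized fibres and dimmer Zinquin argue against irreversible aggregation.

Titrate for your own protein, since the best evidence is for hamster vimentin at 2.5 mM zinc. These images cannot reveal filament packing, and such doses far exceed free zinc in cells. Test other cations individually, because magnesium gives short filaments that TEM shows readily.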